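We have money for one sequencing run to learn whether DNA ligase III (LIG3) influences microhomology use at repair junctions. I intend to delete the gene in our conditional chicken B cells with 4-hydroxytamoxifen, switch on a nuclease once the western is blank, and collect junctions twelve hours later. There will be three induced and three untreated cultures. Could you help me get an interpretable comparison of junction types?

Your comparison depends most on when you cut. In these conditional chicken cells, extracts lose ligation activity by days 2 to 3, when the LIG3 band has barely weakened. Apoptosis starts around day 4, so waiting for a blank western risks spending your run on dying cells.

Schedule by activity. Incubate 0.5–2 µg of dialyzed high-salt whole-cell extract with 50 ng linear plasmid in ligation buffer containing ATP and magnesium for one hour at 25°C. Deproteinize and look for joined products on agarose.

Findings vary between labs, so blot and assay the same pilot extracts from days 0, 2 and 3. Include diluted day 0 extract and a reaction supplemented with 5 ng purified LIG3β. Expect joining to fall ahead of the band and return with added ligase.

Inactive extract does not prove complete loss inside cells, so reserve libraries for LIG3-null cells sustained by another mitochondrially targeted ligase, which may itself influence junctions.

With that pilot result, activate the nuclease at 72 hours, then score apoptosis and harvest all six cultures at 84 hours.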